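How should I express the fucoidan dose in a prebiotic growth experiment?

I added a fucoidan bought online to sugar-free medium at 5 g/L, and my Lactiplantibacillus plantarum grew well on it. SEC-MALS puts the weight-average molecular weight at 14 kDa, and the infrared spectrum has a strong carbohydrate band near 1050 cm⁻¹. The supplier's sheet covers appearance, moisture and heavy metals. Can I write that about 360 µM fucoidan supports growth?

First confirm that your lot contains fucose and sulfate. A powder with no detectable fucoidan can still give a plausible SEC-MALS value, and mannitol also absorbs at 1000–1100 cm⁻¹. Mannitol or glucose could feed your bacteria, although that is only a possibility until you analyze the powder as received.

Reopen the spectrum and look for sulfate at 1210–1260 cm⁻¹. Its absence is a strong warning.

Next, hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for two hours, then dry, redissolve and filter. Run anion-exchange chromatography with pulsed amperometric detection against fucose, glucose, mannitol and uronic acid standards. Fucose should be a major component per gram of powder. An unhydrolyzed aliquot will expose free sugars.

Finally, obtain carbon and sulfur by combustion. Sulfates per sugar are roughly 2.25 × (%S/%C), assuming six-carbon residues and that all sulfur is bound sulfate.

The three results should agree. Replace the lot if fucose or sulfate is missing. Meanwhile, report 5 g/L of a product "sold as fucoidan, identity unverified," with its lot number and no molarity.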